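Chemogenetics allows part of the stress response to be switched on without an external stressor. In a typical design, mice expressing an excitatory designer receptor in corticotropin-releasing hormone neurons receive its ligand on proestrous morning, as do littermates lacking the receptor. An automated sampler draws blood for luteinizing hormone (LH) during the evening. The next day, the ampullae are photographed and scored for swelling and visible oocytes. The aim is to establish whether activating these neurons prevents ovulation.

Follow every negative photograph with a dissection of the entire oviduct, and record where the oocytes lie as well as their number. An image of the ampulla shows only what is there at that moment. If treatment brings ovulation forward, the oocytes may have passed out of view by morning, and the evening hormone trace may also be flat. Both instruments would then appear to show blockade in an animal that ovulated.

Harvest the two oviducts about 16 to 17 hours after LH would normally peak, leaving the ovary and a short length of uterus on each. Verify that littermate controls have distended ampullae with cumulus-enclosed oocytes. Under a dissecting microscope, in buffered saline, pierce each distended ampulla and count what emerges. Where the ampulla is narrow or empty, work along every loop with fine needles. Mark damaged specimens, whose zeros are unreliable.

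Sort the animals into three classes. Those with ampullary oocytes ovulated at about the usual time, and those with oocytes further along may have ovulated early. Those with both tubes completely searched and empty had no detectable ovulation by harvest, although a delay cannot be excluded.

Judge the hormone trace on its own. A workable surge threshold is the assay's proestrous morning mean plus three standard deviations. Present surge status against the three classes, since oocytes can occur without a detected surge and a marginal surge may yield none. Vaginal cytology cannot resolve such cases, because estradiol produces an estrous smear with or without ovulation.

Apparent early ovulation after stress rests on limited evidence, and its frequency must be established for this design. Confirm timing with an earlier harvest in a separate cohort. Location does not prove an early surge. To look for one, sample from the start of treatment, initially every 15 minutes because the half-life of LH is about 20 minutes, and bleed controls equally.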